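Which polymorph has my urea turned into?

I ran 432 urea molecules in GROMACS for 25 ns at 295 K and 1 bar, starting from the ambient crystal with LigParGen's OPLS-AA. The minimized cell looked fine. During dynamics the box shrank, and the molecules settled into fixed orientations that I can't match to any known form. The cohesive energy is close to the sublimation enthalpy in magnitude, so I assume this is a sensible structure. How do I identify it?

**Best answer:** It is probably an amorphous solid. LigParGen gives urea far stronger charges than tabulated OPLS-AA, making it essentially another force field, and those charges are the likely reason the lattice collapses. Neither your minimized cell nor your energy demonstrates crystallinity.

Look for repeating packing in the late frames. If there is none, and molecules neither diffuse nor turn, you have no polymorph to identify. Rerun the original crystal with tabulated OPLS-AA for at least 10 ns, with anisotropic pressure coupling. If that control stays ordered, drop the generated parameters.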